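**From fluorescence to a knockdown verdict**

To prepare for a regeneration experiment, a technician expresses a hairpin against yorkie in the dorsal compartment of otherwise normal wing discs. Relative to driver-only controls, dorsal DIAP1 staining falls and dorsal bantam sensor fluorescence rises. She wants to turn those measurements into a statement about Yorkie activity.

Yorkie promotes DIAP1 production, so staining D rises with its activity. It also promotes bantam, which represses the sensor, so fluorescence S moves oppositely. Reduced activity therefore predicts D/D₀ < 1 and S/S₀ > 1, where zero denotes matched controls.

Reasoning backward fails when another input moves both signals, as hyperactive TOR does without detectably inhibiting Yorkie. Here the only intervention targets yorkie itself, so that alternative does not arise. She can calculate both ratios across replicate discs and read lower D with higher S as reduced Yorkie activity.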